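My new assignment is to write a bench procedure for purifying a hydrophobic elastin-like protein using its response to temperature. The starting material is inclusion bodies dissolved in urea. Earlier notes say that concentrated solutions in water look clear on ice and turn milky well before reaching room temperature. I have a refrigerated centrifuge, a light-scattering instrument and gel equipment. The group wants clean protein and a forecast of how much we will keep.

The cold spin needs the most thought, because it may fall where aggregation begins. Clarity on ice does not guarantee full recovery, and the onset of aggregation does not mean total loss. Most of the protein should be recoverable, but a routine long spin would waste some.

1. I will locate the beginning and end of aggregation by dynamic light scattering in water at working concentration, stepping up from 0°C by 2°C. Particle sizes serve only as trends.
2. The urea must go before cycling, since 4 M can put the transition out of reach. I will precipitate with the lowest effective ammonium sulfate concentration, trying around 0.4 M, and drain the pellet well.
3. I will resuspend it in about 7.5 ml of cold water per gram.
4. I will spin aliquots at 4°C and 17,000 g for 2, 5, 10, 20 and 30 minutes, recording their final temperatures. Densitometry of both fractions, corrected for dilution and volume, gives loss = pellet ELP ÷ total ELP.
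5. The bulk gets the shortest spin that clears contaminants, with 2 minutes as my first choice. This is the key decision, and I would not count on slight extra cooling or dilution to replace it. Supernatant mass is input × (1 − loss). Pending measurements, I will forecast about 80% recovery, against about 65% for a half-hour spin.
6. I will leave the supernatant at room temperature for 30 minutes, then centrifuge it for 20 minutes at 25°C.
7. After redissolving that pellet cold, I will assess purity by gel and nucleic acid by A260/A280.

The forecast has a narrow basis, so my aliquot results will replace it. If the scan puts 4°C far below onset, timing should hardly matter. If aggregation is already complete there, a quick spin is unlikely to save the protein.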